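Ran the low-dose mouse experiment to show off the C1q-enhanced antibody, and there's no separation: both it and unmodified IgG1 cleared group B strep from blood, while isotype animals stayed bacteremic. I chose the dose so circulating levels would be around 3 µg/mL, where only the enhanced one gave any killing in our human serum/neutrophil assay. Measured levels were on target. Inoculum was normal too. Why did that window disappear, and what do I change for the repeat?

Most likely, 3 µg/mL is already enough for ordinary IgG1 in a mouse, and your human serum assay underrated it. An anti-capsular IgG1 that looks nearly inactive with human complement can drive phagocytosis with mouse complement, narrowing the mutant's lead. Liver and spleen also clear opsonized bacteria very efficiently, and human IgG1 engages mouse Fc receptors well. I'd retitrate in mouse serum, then repeat with lower doses and earlier sampling.

These are the causes I'd consider, in order:

1. Both antibodies were above the dose needed. Pilot unmodified IgG1 at your current dose and 3-, 10- and 30-fold lower, with three or four mice each. Then compare both antibodies at three doses around the one giving partial clearance.

2. The advantage is smaller with mouse complement. This is uncertain for group B strep, so check it as below. The window may be only a few fold, so space your comparison doses closely.

3. You sampled after both had finished. Take small bleeds at roughly 1, 4 and 24 hours, adding 10 and 30 minutes for an intravenous challenge. Count spleen and liver CFU too, since sterile blood can hide surviving bacteria.

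Before using more animals, titrate both antibodies on your challenge strain, from about 0.01 to 30 µg/mL, and measure human neutrophil uptake and C3 deposition by flow in mouse and human serum. Include isotype, EDTA and heat-inactivated controls for each serum. Start with 2.5% mouse serum from your strain, which can be enough for uptake, and raise it if a positive control barely exceeds background. Keep it on ice and use it that day, because it loses activity quickly. Compare raw curves, since normalizing to unmodified IgG1 hides its change between sera. Similar separation in both sera points to dose or timing, while a smaller gap in mouse serum points to species. You still need the pilot to set the dose.

For the full repeat, start with eight to ten mice per group, adjusted for the pilot's variability, and keep the inoculum unchanged. If the antibodies separate in mouse serum but at no dose in vivo, Fc receptors are probably masking the benefit, which you can test in Fc receptor gamma chain knockouts. If the advantage is human-specific, make the case with killing in hirudin-anticoagulated human blood from several donors with low anti-GBS titers.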